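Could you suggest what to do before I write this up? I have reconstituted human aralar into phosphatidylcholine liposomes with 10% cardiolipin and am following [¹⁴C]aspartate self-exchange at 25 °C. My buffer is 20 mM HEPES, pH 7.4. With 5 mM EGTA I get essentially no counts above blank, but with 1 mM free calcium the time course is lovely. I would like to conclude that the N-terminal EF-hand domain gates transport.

Hold that conclusion, because your EGTA also deprives cardiolipin of its counter-ions. In such dilute buffer this can abolish exchange, seemingly by destabilising liposomes, and calcium reverses the loss regardless of EF hands.

Remake them in 5 mM EGTA with about 3 mM MgCl₂, and never wash them without magnesium. Compare EGTA against 1 mM free calcium, each at pH 7.4 with 1.5 mM free Mg²⁺. Put aralar's carrier domain alone through the same comparison. Gating remains plausible only if calcium stimulates full-length aralar while the isolated domain works equally well either way.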